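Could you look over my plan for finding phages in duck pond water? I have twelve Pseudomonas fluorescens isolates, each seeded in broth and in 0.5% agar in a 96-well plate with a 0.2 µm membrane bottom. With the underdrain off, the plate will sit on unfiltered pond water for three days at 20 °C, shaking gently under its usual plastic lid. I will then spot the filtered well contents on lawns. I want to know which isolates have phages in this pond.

Blank lawns from this setup could make you dismiss phages that are present. Loosely lidded wells lose liquid even while touching the water, so broth titres fall and soft agar may yield nothing.

Press adhesive PCR film onto every rim, leaving no vents and sparing the membranes any pressure. Incubate inside a lidded tray wrapped with Parafilm. Phages enter without evaporation pulling them upward, and aerobes can still support enrichment when sealed.

The cover evidence comes from one phage-host pair, so first try a known phage at 10^6 PFU/mL. Look for steady volumes and well titres far above the reservoir's.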